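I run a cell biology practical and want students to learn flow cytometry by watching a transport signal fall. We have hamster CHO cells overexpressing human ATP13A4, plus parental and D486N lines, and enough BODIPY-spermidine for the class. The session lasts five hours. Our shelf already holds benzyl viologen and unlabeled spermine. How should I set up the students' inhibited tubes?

I would buy methylglyoxal bis(guanylhydrazone), known as MGBG, a spermidine mimic that competes for entry. With benzyl viologen, the class may get two overlapping histograms. Its ability to inhibit some cells' own uptake does not reliably extend to cells overexpressing ATP13A4. Excess spermine is also risky, since even low micromolar amounts can kill many overexpressers within a day.

Use medium with heat-inactivated serum and leave out aminoguanidine. Have students split each line between vehicle and 10 µM MGBG, wait 30 minutes, and add the probe at 1 µM. After two hours, they wash the cells and record live-cell fluorescence. They should also count dead cells, as overexpressers tolerate MGBG poorly over time.

After removing background, they calculate the fraction blocked as 1 − (treated wild type − treated D486N)/(vehicle wild type − vehicle D486N). Tell them that inhibition may be incomplete and that MGBG has other targets.

Rehearse with both inhibitors before class. The overexpression evidence comes from breast epithelial cells alone, and CHO cells could behave differently.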